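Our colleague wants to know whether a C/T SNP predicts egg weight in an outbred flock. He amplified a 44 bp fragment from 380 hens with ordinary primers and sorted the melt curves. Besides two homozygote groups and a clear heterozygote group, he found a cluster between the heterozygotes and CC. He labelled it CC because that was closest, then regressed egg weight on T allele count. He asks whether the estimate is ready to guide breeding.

The estimate is not ready, because the fourth cluster may consist of CT hens. If their T chromosome mismatches a primer, it can enter amplification late and never catch up. This is possible even at the 5' end, where extension still works. The heteroduplex fraction is 2p(1-p), with p being one allele's share of the product, so an 80:20 imbalance theoretically cuts it from a half to about a third. The curve drifts toward CC, and mislabelling those hens can bias the regression.

He should blank their calls and repeat their reactions. If the cluster returns, he should amplify about 500 bp around the SNP with primers outside the original pair, then sequence an intermediate hen, a clear CT and a homozygote. The 44 bp product would only show him his own primers. Evidence on 5' mismatches is modest, so the diagnosis needs these reads.

If either binding site varies, he should abandon this assay and retype the flock by sequencing or with a relocated, validated primer. Merely deleting the cluster would selectively remove likely heterozygotes. Before refitting, he should confirm all groups, apparent homozygotes included, with replicates and sequencing.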